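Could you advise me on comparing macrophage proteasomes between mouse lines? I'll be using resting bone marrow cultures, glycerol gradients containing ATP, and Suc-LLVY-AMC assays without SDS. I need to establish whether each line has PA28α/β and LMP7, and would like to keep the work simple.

Plan on two blots, because normal cleavage vouches for neither protein. PA28 is a potent activator of purified cores, yet its germline deletion hardly affects these fractions. Deleting LMP7 decreases their activity while sparing core abundance, although findings vary by lab, with similar or much stronger cleavage in other preparations. Test your own setup using wild type and both knockouts, with equal protein and independent cultures. Screen by activity only where a knockout consistently differs, and let the PA28 and LMP7 blots settle what each line contains.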